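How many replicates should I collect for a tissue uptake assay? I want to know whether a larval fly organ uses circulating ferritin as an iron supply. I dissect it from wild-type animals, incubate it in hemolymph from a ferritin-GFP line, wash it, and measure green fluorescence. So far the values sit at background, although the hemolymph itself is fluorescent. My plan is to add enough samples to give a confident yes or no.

Best answer: You could end up with a confident no for an organ that does use ferritin. Work out label per iron atom, meaning tags on one carrier divided by the iron it holds. Tagged fly transferrin has about one per atom. Ferritin, with probably a few tags around thousands of atoms, has about one per thousand. The tag may also hinder binding. These explanations are unproven, but replication would remove neither problem.

Ask instead whether hemolymph can cure an iron shortage.

1. Above all, choose a recipient that lacks usable iron but moves vesicles normally. In the prothoracic gland, knock down AGBE. Heme precursors then build up and glow red under ultraviolet light until iron arrives. Another organ needs its own validated starvation marker.
2. Bleed two sets of donors, one raised with extra dietary iron and one with a chelator.
3. Culture recipients in Schneider's medium with each hemolymph or with none. Begin at 24–48 hours and adjust from your controls, finishing before morphology changes around day four.
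4. Record red fluorescence and quantify Alas transcript by qPCR, which catches partial recovery. Both must drop below medium-only values. Co-culture with fat body, which supplies transferrin, to show that recovery is possible.
5. Run ferric ammonium citrate alone, and hemolymph from transferrin-1 knockdown donors. Check that those donors' fat bodies have lost the ability to rescue.
6. Add Evi5-deficient recipients, whose defective trafficking should prevent rescue in culture.
7. Inject iron-starved second instars with loaded horse spleen ferritin, its heat-denatured equivalent, iron-free ferritin, free iron or buffer. The intact loaded form should best relieve developmental delay.

The case for ferritin rests on recovery that depends on iron-fed donors, withstands transferrin loss, and cannot be copied with free iron. Even then, endocytosis and uptake by healthy tissue remain unproven. Another carrier could contribute, and injections could act through other organs.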